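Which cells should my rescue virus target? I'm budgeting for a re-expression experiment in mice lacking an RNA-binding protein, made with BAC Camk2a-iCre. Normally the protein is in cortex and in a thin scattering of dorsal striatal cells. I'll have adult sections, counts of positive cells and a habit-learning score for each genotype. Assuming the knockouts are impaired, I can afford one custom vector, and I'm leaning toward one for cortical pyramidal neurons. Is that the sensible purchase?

The thin scattering of striatal cells is what catches my eye. That is how cholinergic interneurons look, as they make up under 2% of striatal neurons, and your Cre line recombines in approximately 80% of them. If they make your protein, your mice lack it in both cortex and striatum. A cortical rescue could then fail simply because you restored the wrong population.

I would work through this before ordering.

1. Label matched sections from knockouts and Cre-negative littermates for your protein together with choline acetyltransferase (ChAT). Use rostral dorsal striatum, where recombination is expected by four to five weeks. Your purchase depends mostly on this stain.

2. Work out the expected loss. Let f be the share of protein-positive striatal cells that are ChAT-positive in controls, and r the share of ChAT-positive cells labeled in a reporter cross. Around 1 − f × r of the positive cells should be left, assuming that other expressing cells escape and existing protein has turned over. Loci differ in efficiency, so the match will be approximate.

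3. Record separate densities per square millimeter for the protein and for ChAT. If the first falls and the second is steady, the interneurons are still there but have undergone deletion, which makes them a candidate for rescue.

4. Find out which deletion matters. I'd try cortical viral Cre in floxed mice first, with ChAT-Cre as the other option. The latter also recombines in more than 90% of basal forebrain cholinergic neurons. Check for your protein in cholinergic cells outside the striatum, and if it is there, use a striatum-restricted manipulation before blaming the interneurons.

If the interneuron lineage never expresses your gene, you can leave it out of the vector design. If those cells lose the protein, hold the order and buy the vector for the population whose selective deletion reproduces the impairment.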